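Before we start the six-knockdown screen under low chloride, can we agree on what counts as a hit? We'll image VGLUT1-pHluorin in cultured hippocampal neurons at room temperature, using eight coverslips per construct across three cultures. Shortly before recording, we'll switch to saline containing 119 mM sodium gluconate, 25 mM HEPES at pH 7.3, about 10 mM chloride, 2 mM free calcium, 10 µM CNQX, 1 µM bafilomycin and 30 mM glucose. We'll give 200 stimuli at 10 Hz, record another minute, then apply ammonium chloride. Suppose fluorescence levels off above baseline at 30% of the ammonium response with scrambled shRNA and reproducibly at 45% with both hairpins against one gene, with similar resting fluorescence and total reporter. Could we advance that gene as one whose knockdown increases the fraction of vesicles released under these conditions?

A higher pHluorin signal can reflect slower retrieval or reacidification as well as more release, and low chloride could affect both, perhaps differently after a knockdown. Here, however, bafilomycin blocks the proton pump, so vesicles that have fused stay bright whether or not they are retrieved, and each counts once. An incomplete block would tend to make the signal fall after the train, while substantial alkalinisation of unreleased vesicles would make it keep climbing. A level plateau over the following minute argues against both.

The knockdown might instead differ from scrambled in its baseline or denominator. More surface reporter or less acidic resting vesicles should raise resting fluorescence, and altered expression should change total reporter, but both measures are similar. Ammonium chloride does reintroduce chloride, yet it arrives after the plateau has been measured and reveals the reporter by neutralising acidic compartments through ammonia entry, so it remains a fair reference.

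Gluconate binds calcium, but the stated 2 mM is free calcium and is common to both groups. Low chloride can also weaken or reverse inhibition, although CNQX suppresses the fast recurrent excitation that would add unscheduled firing, and the flat trace after stimulation gives no sign of continuing activity. An off-target effect is unlikely to be shared by two hairpins, and reproducibility across three cultures argues against a peculiar preparation.

The rise from 30% to 45% can therefore be read, with good confidence, as about a 1.5-fold increase in the fraction of reporter-labelled vesicles released at least once during 200 stimuli in this saline. It does not distinguish higher release probability from a larger recycling pool, or show that the effect requires low chloride, but the proposed claim depends on neither. A reproducibly higher normalised plateau with both hairpins, with similar resting and total fluorescence, is a sound definition of a hit, and this gene should advance.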